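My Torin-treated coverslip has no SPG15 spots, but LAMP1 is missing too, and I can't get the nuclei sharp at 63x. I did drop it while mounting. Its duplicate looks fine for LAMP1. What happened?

You most likely mounted it upside down after the drop. The cells would then sit on the outer face, exposed to drying, wiping and immersion oil, which could explain both the lost staining and the blurry nuclei. With LAMP1 fine on the duplicate, this slide tells you nothing about Torin.

Compare the two at 10x or 20x in the nuclear channel:

1. If it is inverted, the nuclei will focus about a coverslip's thickness nearer the objective, level with any surface dust. Remove any sealant, soak it off in PBS and remount it cells down, although rescue is unlikely after oiling or wiping.
2. If the cells were scraped or dried, you will see bare tracks or distorted nuclei at the normal depth. Look for an intact patch.
3. If it is sitting on grit, thick mountant or a second coverslip, the nuclei will look healthy but lie too deep for the 63x. Remount it with a small drop.

Score SPG15 on the duplicate if it was stained for it, and otherwise repeat. Include a coverslip starved of amino acids for an hour as a positive control, since Torin can drive SPG15 off lysosomes and leave even a good slide without spots.

Next time you drop one, return it to PBS and scratch near the edge under the tissue culture microscope. Cells will come away only if that side is up.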